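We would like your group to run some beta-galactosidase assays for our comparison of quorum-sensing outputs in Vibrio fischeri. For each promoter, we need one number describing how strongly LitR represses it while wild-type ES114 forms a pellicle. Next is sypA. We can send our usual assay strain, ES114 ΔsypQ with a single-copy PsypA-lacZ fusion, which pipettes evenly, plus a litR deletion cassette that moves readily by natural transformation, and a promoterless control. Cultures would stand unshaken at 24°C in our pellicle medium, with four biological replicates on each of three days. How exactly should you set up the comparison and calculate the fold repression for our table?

The number has to describe LitR during wild-type pellicle formation, so I first need to check that the assay strain can stand in for that state. A single-copy fusion avoids plasmid copy number effects, the promoterless control handles background, and three days of replicates should give reasonable precision. None of those worries me.

The sypQ deletion does. This strain pipettes evenly because it cannot make normal Syp polysaccharide, which a cohesive pellicle needs. In an unshaken culture, that changes where cells sit, how much oxygen they get and how densely they pack. Local density affects autoinducer accumulation and therefore LitR levels. Would having the deletion in both strains cancel this out? Only if LitR acts equally in dispersed and pellicle cells, which I cannot assume for a quorum regulator. I think there is a substantial risk of a reproducible but unrepresentative ratio, though I cannot predict its direction.

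So I would put the fusion and the promoterless control into ES114 with intact sypQ, then introduce the litR cassette into each. I would inoculate all four strains at equal density and grow them standing at 24°C with your planned replication, harvesting together at a fixed time when the wild-type pellicle is forming. Since the mutant may partition differently between surface and liquid, I would collect each entire culture, homogenize and lyse it, and normalize the initial ONPG hydrolysis rate to total protein, because clumps make optical density unreliable.

For each day, I would subtract the matching promoterless mean from each reporter mean, then divide the corrected ΔlitR activity by the corrected wild-type activity. If the wild-type signal is indistinguishable from background, only a lower bound is justified. Otherwise, the table should carry the geometric mean of the three daily ratios from the sypQ-intact strains, with a confidence interval calculated on the log scale. Values above one indicate net repression, whether direct or indirect.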